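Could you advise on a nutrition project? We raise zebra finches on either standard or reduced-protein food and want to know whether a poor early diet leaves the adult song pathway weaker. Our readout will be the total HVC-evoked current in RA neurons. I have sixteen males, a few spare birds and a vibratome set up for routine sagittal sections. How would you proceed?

Change the slicing angle first. HVC and RA lie similarly far from the midline, yet their axons can stray from a sagittal slice, so your readout would partly reflect cutting damage. Fix each hemisphere to a roughly 26° ramp, medial surface against it and dorsal side downhill.

Evidence for that figure is slim, so use your spare birds to compare tilted and flat hemispheres. Choose the plane giving greater maximal evoked currents without a change in single-fiber size, since merely getting responses proves little. Then cut both diet groups identically.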